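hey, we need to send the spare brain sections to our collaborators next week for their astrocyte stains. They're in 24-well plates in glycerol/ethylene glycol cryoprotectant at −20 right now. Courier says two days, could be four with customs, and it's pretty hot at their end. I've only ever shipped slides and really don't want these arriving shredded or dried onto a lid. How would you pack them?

I'd move them into screw-cap tubes filled almost to the top with the same cryoprotectant and ship them on cold packs. Plates leak between wells even when wrapped, whereas a full tube leaves little room for sloshing or stranding sections on the lid. Fixed sections in cryoprotectant will be fine for four days at fridge temperature, and a spell at room temperature is unlikely to harm the usual astrocyte stains. Skip dry ice, which can freeze the solution.

- Transfer each well with a soft brush into a 2 mL tube with an O-ring cap, or a 5 mL tube for large or numerous sections. Leave only a small bubble, check that nothing is caught in the thread, and wrap the cap in Parafilm.
- Use solvent-resistant labels covered with clear tape, since leaked cryoprotectant can lift ink.
- Put the tubes in a cryobox, padded so they can't rattle, and double-bag it with enough absorbent material for all the liquid.
- Use a thick-walled polystyrene box inside a cardboard carton, with roughly 2 to 3 kg of gel packs frozen at −20 °C around the samples. Fill any gaps. The packs may thaw by day four, so if customs delays are common, a 2 to 8 °C shipper rated for 96 hours is worth the cost.

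Send them on Monday or Tuesday, avoiding holidays at their end. Ask your collaborators now whether they need an import permit, as paperwork is the likeliest holdup. Have your shipping office confirm the classification, describe the contents as fixed, non-infectious research tissue if that's accurate, and include the species and the solution's safety data sheets. Keep some sections back if you can.

Email the sample list, cryoprotectant recipe and tracking number ahead. On arrival, they should store the tubes at −20 °C. For staining, they can tip each into a dish, rinse the tube and cap for stragglers, and give the sections three or four ten-minute PBS washes.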